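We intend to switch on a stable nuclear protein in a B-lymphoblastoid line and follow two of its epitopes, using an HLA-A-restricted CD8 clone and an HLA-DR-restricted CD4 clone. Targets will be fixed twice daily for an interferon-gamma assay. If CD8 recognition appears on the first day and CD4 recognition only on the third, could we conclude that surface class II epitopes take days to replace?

Best answer: Time to first arrival and time to replacement are different quantities. The first includes any wait for raw material to build up. Class II draws slowly on accumulated nuclear protein, so your result would show a lag after induction. Calling it a replacement time could make established cells seem much slower than they are.

To get that time, take cells presenting at plateau and expose them to pH 3.1 citrate/phosphate for 20 minutes on ice. This can erase class II recognition as well as class I, and the cells remain able to recover. Neutralise, wash and reculture, fixing samples immediately, through the first day and on subsequent days. Verify survival and that both signals begin near background, then compare their return against unstripped cells.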